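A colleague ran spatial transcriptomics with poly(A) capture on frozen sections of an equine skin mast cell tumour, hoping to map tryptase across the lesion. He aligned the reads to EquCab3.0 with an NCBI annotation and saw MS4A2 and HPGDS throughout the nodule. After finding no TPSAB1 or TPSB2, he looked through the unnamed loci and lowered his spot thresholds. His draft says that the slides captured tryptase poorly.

Review: The capture explanation is premature, because none of these checks would reveal tryptase filed under another established symbol. It appears as RET in at least one EquCab3.0 annotation, on strong but indirect evidence, and spatial counts inherit the reference's labels. Rank genes enriched in the nodule and inspect incongruous ones, starting with RET. Align that entry's protein with human tryptases, checking homology and the catalytic histidine, aspartate and serine. Tryptase has around 275 residues, a quarter of true RET's length. If it matches and overlaps MS4A2, map it with both names shown.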